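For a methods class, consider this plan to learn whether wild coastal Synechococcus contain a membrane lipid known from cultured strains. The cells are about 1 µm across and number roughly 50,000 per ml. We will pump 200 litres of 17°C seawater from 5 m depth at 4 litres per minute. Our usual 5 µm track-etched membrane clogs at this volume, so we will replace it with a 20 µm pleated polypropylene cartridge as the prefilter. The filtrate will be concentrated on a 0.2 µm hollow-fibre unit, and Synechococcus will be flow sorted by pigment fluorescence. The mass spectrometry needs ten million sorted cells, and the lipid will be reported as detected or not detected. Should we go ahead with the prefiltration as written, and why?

My first thought is that a 1 µm cell should pass easily through a 20 µm filter, but the swap changes more than the pore size. A track-etched membrane is a thin sieve with defined holes, whereas pleated polypropylene is a fibrous mat, often only nominally rated, that can trap some much smaller particles, especially as it loads.

Could I lose too many cells? The 200 litres are 200,000 ml, and at 50,000 cells per ml that gives ten billion. I need ten million, so the required overall recovery is ten million divided by ten billion, or 0.1%. Even if the prefilter, concentrator and sorter each delivered only a fifth, I would have ten billion × 0.2 × 0.2 × 0.2, or eighty million. Losses would have to be extreme to matter.

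Selective loss of clumped or particle-attached cells might bias an abundance estimate, but I'm only asking whether the lipid is detectable, and free single cells are the ones I would sort anyway.

What about the larger organisms that now get through? In a bulk extract, their lipids could be mistaken for those of Synechococcus. Here, though, identity comes from sorting on pigment fluorescence, so the prefilter isn't responsible for purity. The extra material could slow the hollow-fibre unit, but such units routinely handle coarsely screened seawater, and cells below 20 µm should pass an ordinary sorter nozzle.

I also wonder about plastic additives reaching the mass spectrometer. The cartridge is far upstream, however, and sorting carries over very little of the original water, so dissolved contaminants should be greatly reduced.

Finally, could the handling change the lipid? Pumping takes 200 ÷ 4, or 50 minutes, through a coarse filter at low pressure. That is unlikely to create or eliminate a membrane lipid, and it should be gentler than forcing the water through a clogging membrane.

I would go ahead with the prefiltration as written. I'm confident it will pass far more Synechococcus than the analysis needs, and the sorter supplies the selectivity that the coarser filter gives up.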